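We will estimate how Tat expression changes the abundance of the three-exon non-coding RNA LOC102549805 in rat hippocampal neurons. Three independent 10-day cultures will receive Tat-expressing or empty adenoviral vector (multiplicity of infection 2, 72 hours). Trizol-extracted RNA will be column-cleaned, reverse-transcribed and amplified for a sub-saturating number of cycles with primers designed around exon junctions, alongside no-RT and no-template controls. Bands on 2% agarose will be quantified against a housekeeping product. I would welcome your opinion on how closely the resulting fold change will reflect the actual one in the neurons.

Between neuron and gel, the RNA could first be lost during extraction. Trizol recovers nuclear and cytoplasmic RNA, while standard columns mainly lose species below roughly 200 nucleotides. A spliced three-exon transcript is probably longer, and any proportional loss during cleanup or reverse transcription should affect both groups alike and cancel.

At amplification, primers could copy an unrelated sequence. To distort the ratio, that product would need to be both abundant and almost the same size as the target. Junction-based primers make this unlikely, and the no-RT and no-template controls expose genomic products and contamination. Sequencing the band once would exclude an unrelated cDNA, and any extra band needs sequencing before being called a splice variant.

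Finally, saturation would compress the ratio, but the limited cycle number addresses this, provided that it also holds for the more abundant housekeeping product and the image is not overexposed.

The measured fold change should therefore track the actual change in the spliced RNA, relative to the housekeeping transcript and empty vector, in direction and approximate size. As a rough guide, a twofold change should be evident, whereas 20% may be lost in densitometry noise. The value is an average over the culture, including any untransduced cells.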